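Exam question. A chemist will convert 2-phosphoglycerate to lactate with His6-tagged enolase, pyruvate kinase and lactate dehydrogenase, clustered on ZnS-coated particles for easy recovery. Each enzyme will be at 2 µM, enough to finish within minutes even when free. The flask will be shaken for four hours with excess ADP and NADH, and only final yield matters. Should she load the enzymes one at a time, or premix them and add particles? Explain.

Model answer. Cofactor exhaustion cannot cap the yield, since both are in excess. The choice concerns a structure that locks together as it forms, so that loading sequence probably fixes which parts adjoin. In dilute cascades, pathway-order addition at 10-minute intervals can give better flux than premixing, although results are mixed between labs and anyone relying on it should check.

That advantage requires the transfer of intermediates to limit the outcome, as it mainly does at low nanomolar enzyme concentrations and early times. This flask contains micromolar enzymes and is shaken long past completion. Transfer through the bulk solution is already sufficient, so both preparations will reach the same yield. She should take the simpler route, premixing the enzymes and adding the particles.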